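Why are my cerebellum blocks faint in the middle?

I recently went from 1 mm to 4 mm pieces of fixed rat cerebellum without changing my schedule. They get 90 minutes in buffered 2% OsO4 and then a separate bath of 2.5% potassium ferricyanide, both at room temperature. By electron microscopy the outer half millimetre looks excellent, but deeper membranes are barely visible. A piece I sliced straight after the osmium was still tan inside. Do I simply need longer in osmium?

Yes. A tan interior immediately after that step means the osmium never got there. Four times the depth takes about sixteen times as long, so your 90 minutes becomes roughly 24 hours. That agrees with the usual allowance of about 22 hours for a 4 mm brain punch.

You may have seen warnings about the second bath in thick samples. Those concern ferrocyanide, which can draw osmium out of the surface layers and, given a very long stay at room temperature, cause tissue to disintegrate. People using it need to validate its duration separately. You list ferricyanide, which is not known to cause that washout at 2.5%, and your well-stained outer tissue gives no reason to suspect any.

So go ahead with the ordinary fix. Osmicate fresh pieces for about a day, cut a spare to see that it has darkened all the way through, and then continue processing. Look at deep membranes in your first sections, as you would after any change in sample size.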